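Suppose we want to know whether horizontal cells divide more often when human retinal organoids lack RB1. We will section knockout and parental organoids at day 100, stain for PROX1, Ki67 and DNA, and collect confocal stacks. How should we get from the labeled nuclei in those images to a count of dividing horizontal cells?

The knockouts contain proliferating cone precursors, which also express PROX1. An antibody labels its target in whichever cell makes it, so:

PROX1+Ki67+ count = cone-positive part + cone-negative part.

The sum can therefore rise even while the horizontal share measured by single-cell sequencing falls. Since one total cannot determine two parts, each cell needs another reading, which an adjacent section cannot supply. Add a cone marker to the same section and score it in every PROX1+ nucleus. Tally cone-positive cells separately, and carry only the cone-negative part forward as candidate dividing horizontal cells.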